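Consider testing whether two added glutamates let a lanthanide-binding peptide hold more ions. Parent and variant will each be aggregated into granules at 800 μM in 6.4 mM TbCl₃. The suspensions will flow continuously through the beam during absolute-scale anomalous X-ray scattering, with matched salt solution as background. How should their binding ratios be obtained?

Radiation damage comes first to mind, but the flow keeps renewing the exposed material. The subtler issue is that everything retained in a particle stands in for one fraction of it. When that fraction is small, the total mostly tracks something else. Thus an actin-binding protein's signal in a gently washed tissue pellet can fall even as its aggregates become more common, probably because normal, cytoskeleton-bound protein dominates the pellet.

In these granules the larger pool is probably accumulated terbium salt, which the background solution cannot mimic. Both ratios would come out high, and a variant that merely harboured more salt would seem the better binder.

Do not, therefore, fit homogeneous spheres, which count all terbium as bound and can inflate the ratio some tenfold. For each peptide, fit spheres of peptide·Tbₓ, separate TbCl₃ and water, letting the salt's density and volume fraction differ between samples. Compare only the x values. Profile chi-squared against each, and if the acceptable ranges are broad, decide from washed pellets, assaying terbium by ICP-OES and peptide by ultraviolet absorbance.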